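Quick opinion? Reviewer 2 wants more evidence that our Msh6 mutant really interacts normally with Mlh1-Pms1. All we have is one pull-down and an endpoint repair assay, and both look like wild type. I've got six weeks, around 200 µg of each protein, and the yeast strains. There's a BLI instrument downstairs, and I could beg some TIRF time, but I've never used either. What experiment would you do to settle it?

I'd use BLI to measure Mlh1-Pms1 recruitment to Msh2-Msh6 on mismatched DNA, titrating against wild type and mutant side by side. Your pull-down and endpoint assay could both hide a severalfold defect, and a titration addresses that. TIRF is too much to learn in six weeks.

Load streptavidin sensors lightly with a 100 to 200 bp biotinylated duplex containing a central G-T mismatch. Block the free end, for example with digoxigenin and an antibody, because ATP-bound Msh2-Msh6 slides off. Start with 25 mM HEPES pH 7.5, 125 to 150 mM NaCl, 5 mM magnesium, 1 mM ATP, 1 mM DTT, 0.1 mg/mL BSA and 0.02% Tween 20. Bind 50 nM Msh2-Msh6, then move into roughly 5 to 200 nM Mlh1-Pms1, keeping Msh2-Msh6 and ATP present. At 200 µL per well, each series uses about 15 µg of each protein, so you can afford pilots and three replicates.

Include homoduplex, no ATP and Mlh1-Pms1 alone. That last control matters most because Mlh1-Pms1 binds DNA itself, and you should raise the salt if it dominates. Normalize to the Msh2-Msh6 signal and report half-maximal concentrations with confidence intervals, since this complex won't follow simple 1:1 kinetics. Ask whoever runs the instrument to sit in on your first wild-type run.

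Meanwhile, repeat your repair assay beside wild type at 100 and 140 mM total KCl, counting the protein stocks, and ease back from 140 if wild type weakens. An ordinary 100 mM can hide a recruitment defect even when repair requires Mlh1-Pms1, possibly by stabilizing weak contacts. Keep Exo1 low enough to preserve that requirement, and measure nicking at the same salts. A mutant that falls behind as salt rises has a defect, though 140 mM won't expose every one.

Start yeast fluctuation assays now as well, using a sensitive frameshift reporter such as lys2-10A if you have it, with about a dozen cultures each from two isolates. Compare wild type, mutant and the msh6 deletion, ideally in an msh3 deletion background, since Msh3 masks Msh6 frameshift defects. Normal rates would support the binding data, though they wouldn't prove normal affinity.

If BLI isn't showing ATP-dependent recruitment by the end of week two, do the same titration on magnetic beads with end-blocked DNA and quantitative westerns. Either version should be a reasonable answer for the reviewer, particularly if you word the claim as no detectable difference and state the salt concentrations and how large a defect you could have seen.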